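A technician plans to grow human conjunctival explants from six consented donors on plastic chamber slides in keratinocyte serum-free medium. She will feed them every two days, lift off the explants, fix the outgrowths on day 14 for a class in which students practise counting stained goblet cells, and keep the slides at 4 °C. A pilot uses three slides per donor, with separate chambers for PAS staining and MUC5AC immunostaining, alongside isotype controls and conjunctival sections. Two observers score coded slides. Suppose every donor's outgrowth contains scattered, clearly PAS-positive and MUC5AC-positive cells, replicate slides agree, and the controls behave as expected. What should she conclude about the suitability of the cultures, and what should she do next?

The class needs goblet cells that stay on the slide, retain their mucin and can be told apart from their neighbours. They could be carried away when the explants are lifted, shed during feeding, or outgrown by other epithelial cells in serum-free medium. They could also discharge their mucin and remain present but invisible. Some of this probably happens, but the pilot examines what is left after all those steps, and every donor still yields clearly stained cells. Such losses would matter for estimating goblet cell density in the living conjunctiva, but they do not undermine counting practice.

PAS also stains glycogen, and released mucin could settle on other cells, so false identification is a conceivable risk. However, settled mucin would tend to form films or strands, and glycogen would not explain distinct MUC5AC-positive cells in the companion chambers. Separate chambers cannot prove that both stains mark exactly the same cells, but the matching scattered pattern and well-behaved controls make goblet cells much the likeliest explanation. Diastase digestion would add little for this purpose.

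Plastic can be damaged by clearing solvents, and outgrowths can wash off during staining, yet two observers have read coded slides that went through the processing, and the replicates agree. Very long storage is less certain, although fixed mucin is unlikely to disappear during an ordinary wait at 4 °C.

The cultures are suitable for the class, and the scattered distribution is an advantage because students can resolve individual cells. The technician should prepare the teaching slides by the same method, fix them on day 14 and refrigerate them as planned.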